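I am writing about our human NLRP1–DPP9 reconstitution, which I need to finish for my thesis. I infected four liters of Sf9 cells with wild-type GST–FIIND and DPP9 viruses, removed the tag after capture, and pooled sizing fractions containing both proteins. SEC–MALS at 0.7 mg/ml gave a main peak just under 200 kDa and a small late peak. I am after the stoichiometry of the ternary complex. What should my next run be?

Your main peak is most likely DPP9 dimer, and the late one is FIIND that let go. Their micromolar interaction can carry them through purification, but fails on further dilution. Ternary assembly takes an additional UPA, which your FIIND scarcely releases, however completely it cleaves. Change the infection before using more instrument time.

1. Add a virus expressing SUMO–UPA, with SUMO abutting residue 1213. Sf9 proteases will expose the N-terminus that enters DPP9's active site. This is the essential step.
2. Switch to M1184V FIIND if you can, since wild type forms many uncleaved oligomers that carry some DPP9.
3. Repeat your purification, keeping void and oligomer fractions out of the pool.
4. Inject at 0.7 mg/ml again, and analyze the two parts of the expected double peak individually.

An early component of 250–265 kDa fits a dimer plus one FIIND (35 kDa) and one UPA (18 kDa). Loading both protomers would give about 306 kDa. Overlapping peaks make this assignment provisional, and not every laboratory sees the same behavior, so include a matched culture lacking SUMO–UPA.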